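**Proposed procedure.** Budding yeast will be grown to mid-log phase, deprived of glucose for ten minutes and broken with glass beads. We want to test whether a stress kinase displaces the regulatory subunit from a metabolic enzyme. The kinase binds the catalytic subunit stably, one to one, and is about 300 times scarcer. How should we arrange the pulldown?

**Reviewer's comments.** Only a sliver of the material can be engaged at once, and an unaffected majority can drown out anything happening there. In thawed cartilage microtissues, the entire surface can die while overall viability looks respectable, because most cells lie inside.

Unbound enzyme is your interior. Unless altered complexes accumulate after release, a subunit pulldown would shift by about 0.3% at most, inviting a false negative. Whether this kinase displaces anything is unknown, so capture it and examine its cargo.

1. Precipitate total kinase from milligrams of fed and starved lysate, with IgG controls.
2. Blot for the kinase and both subunits.
3. Look for a falling regulatory-to-catalytic ratio at a steady catalytic-to-kinase ratio, which would indicate altered composition.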